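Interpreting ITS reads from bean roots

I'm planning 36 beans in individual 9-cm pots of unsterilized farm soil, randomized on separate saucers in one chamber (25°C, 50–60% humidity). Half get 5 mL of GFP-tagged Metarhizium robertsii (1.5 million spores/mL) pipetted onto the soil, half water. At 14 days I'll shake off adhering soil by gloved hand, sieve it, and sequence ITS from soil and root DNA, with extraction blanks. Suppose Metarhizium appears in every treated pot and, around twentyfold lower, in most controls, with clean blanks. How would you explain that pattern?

Picture one of your spores landing on the soil. It washes into a pore, sticks to a particle, and either waits or germinates near a root. It cannot swim, and separate saucers give it no water route to a neighbour. Becoming airborne would mostly require fresh sporulation on an exposed surface, which 50–60% humidity discourages. Barring splashing or fungus gnats, it should still be in its own pot on day 14.

Its best chance to travel comes at harvest, on your glove or the sieve. Alive or dead, it would then contribute ITS, and extraction blanks would miss the transfer. But reaching one twentieth of the treated signal would require roughly 5% of a control sample to be treated soil, in most controls, and in root samples too. Ordinary residue should fall well short, unless tiny samples pass through an uncleaned sieve.

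Meanwhile, its wild relatives were probably in the pots already. Your 7.5 million spores in roughly 300 g of soil give about 25,000 per gram. One twentieth is roughly 1,000 per gram, a plausible native abundance for farm soil. Those residents also colonize roots, and ITS cannot reliably distinguish them from your strain.

I would read the pattern as successful inoculation on top of native Metarhizium, bearing in mind that reads show DNA rather than active colonization. Harvest controls first, change gloves, clean the sieve and freeze some starting soil. Metarhizium in that soil, with GFP-specific qPCR negative in controls and positive in treated pots, would confirm the explanation.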